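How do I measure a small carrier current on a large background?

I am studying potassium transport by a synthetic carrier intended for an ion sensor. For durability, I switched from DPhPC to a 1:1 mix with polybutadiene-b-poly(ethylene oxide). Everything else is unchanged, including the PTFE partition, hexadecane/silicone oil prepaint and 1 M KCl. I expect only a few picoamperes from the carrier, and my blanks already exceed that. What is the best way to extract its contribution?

The usual first move is to remake the membrane and subtract a blank. However, remaking it leaves the prepaint behind, and subtraction fails if the leak drifts by as much as your signal.

Your prepaint is the first suspect. Although DPhPC seals with or without silicone oil, the polymer mixture has been reported to leak in its presence.

Move to a partition and cell free of silicone. Apply one drop of 4% v/v hexadecane in pentane, give it two minutes to evaporate, fold the membrane and wait five to ten minutes. Verify by capacitance that you have a thin membrane. Before adding carrier, use steady currents to find G = [I(V) − I(0)]/V. Below 0.1 nS is a common target, but that still allows 10 pA at 100 mV, so you will want a lower, stable background.

The original observation is qualitative and concerns one short polymer in 150 mM NaCl. Your stronger salt would probably increase any leak current. To confirm the cause, run several separate lipid and hybrid membranes with each prepaint, looking for excess conductance unique to the hybrid with silicone oil.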